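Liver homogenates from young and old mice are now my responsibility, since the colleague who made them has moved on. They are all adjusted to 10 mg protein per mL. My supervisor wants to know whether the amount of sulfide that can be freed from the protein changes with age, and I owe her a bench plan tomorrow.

The release step will decide whether these numbers are useful. It needs just base, detergent, zinc and enough time. Borrowing ascorbate from the 37 °C recipe would be a mistake, since it adds nothing there and strongly reduces albumin's yield in 80 °C NaOH. The cause remains unsettled.

To 50 µL of homogenate I'll add 100 µL of 0.4 M trisodium phosphate, as NaOH scatters more. Next come 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate, giving roughly 40 mM zinc. If I added that after heating, I'd keep only about a fifth of my signal. The closed tubes then shake for a full 45 minutes at 95 °C.

Afterwards I'll spin, wash three times and convert the trapped sulfide to methylene blue, reading at 663 nm against standards and blanks treated alike. Liver is a new matrix for me, so I need an albumin spike too.

I'll compare ages as alkali-labile sulfur per gram of protein. Any claim about absolute polysulfide content would need something independent, such as mass spectrometry.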